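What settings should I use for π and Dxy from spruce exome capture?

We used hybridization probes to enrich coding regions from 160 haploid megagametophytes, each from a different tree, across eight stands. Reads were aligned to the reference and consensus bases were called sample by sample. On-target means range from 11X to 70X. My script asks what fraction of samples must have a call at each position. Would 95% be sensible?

Leave that setting permissive and select samples by on-target depth. As with whole genomes, thinly sequenced samples tend to miss nonreference alleles. Variable positions also fail most often, so a 95% rule can remove much of your variation. The depth effect then seems cured because what remains resembles the reference.

1. After masking poor calls, compute each pair's mismatches divided by bases called in both, including invariant bases.
2. Plot sample depth against distance to the reference and mean distance to a fixed panel about equally related to all stands.
3. Put your minimum where the curves level out. A cutoff from another species or library type may not transfer.
4. Among passing samples, average within stands for π and across stands for Dxy.
5. Where fewer than two samples pass, divide that stand's π by the π of similar-depth samples from one well-sampled stand, over identical targets.

To see what 95% would cost, raise the setting gradually while tracking polymorphic sites, π and reference distance. Declining per-site values mean you are selectively deleting variation.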